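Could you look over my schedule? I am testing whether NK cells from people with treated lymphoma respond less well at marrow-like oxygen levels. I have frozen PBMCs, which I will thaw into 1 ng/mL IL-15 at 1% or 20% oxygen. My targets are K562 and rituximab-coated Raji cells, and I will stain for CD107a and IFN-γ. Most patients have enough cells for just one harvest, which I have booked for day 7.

Move the booking to day 3 and leave the PBMCs unsorted. Both K562 responses should be suppressed then, whereas NK enrichment obscures the effect. By day 7, CD107a levels out and IFN-γ favours hypoxia, probably because proliferating controls produce less.

Support for this timing is thin and may not extend to thawed patient cells, so first try both days on a few plentiful samples.

Apply a division-tracking dye at seeding, and run the five-hour challenges at each culture's oxygen level. For every patient, take the percentage of positive NK cells minus its no-target background, and divide the result at 1% by the result at 20%. Show both results, since weaker controls inflate the ratio. If IFN-γ is greater in hypoxia, match cells by division number and look for a smaller gap.

Analyse the coated targets separately. On day 3, expect less degranulation without a clear IFN-γ deficit.

Spend any spare day 7 cells on target death, supported by granzyme B staining, because killing stays impaired after CD107a looks normal.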